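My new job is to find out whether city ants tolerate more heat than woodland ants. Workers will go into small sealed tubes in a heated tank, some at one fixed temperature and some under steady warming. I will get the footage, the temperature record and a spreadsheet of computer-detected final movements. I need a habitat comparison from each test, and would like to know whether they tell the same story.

Checking the computer on just one test won't do. With houseflies in submerged vials, it calls knockdown earlier than a person at fixed heat, yet gives higher ramp limits with an unchanged noise threshold. Nobody has pinned down why, and ants may behave differently.

So I'll time some workers myself from both habitats in both tests, and calculate computer minus me, keeping each test's estimate to itself. Agreement lets me use the spreadsheet. An even offset gets reported, with habitats compared only inside that test. If the offset depends on habitat, I'll score that test by eye.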